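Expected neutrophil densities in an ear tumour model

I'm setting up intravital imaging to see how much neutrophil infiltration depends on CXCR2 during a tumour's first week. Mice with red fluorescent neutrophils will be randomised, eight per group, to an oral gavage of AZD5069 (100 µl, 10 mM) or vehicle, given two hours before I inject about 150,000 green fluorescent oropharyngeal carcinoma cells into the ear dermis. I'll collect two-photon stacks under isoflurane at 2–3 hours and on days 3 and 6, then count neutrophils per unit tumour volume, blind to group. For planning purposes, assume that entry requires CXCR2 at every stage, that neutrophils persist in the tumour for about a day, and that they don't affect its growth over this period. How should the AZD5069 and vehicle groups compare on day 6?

Let's draw the drug and the neutrophils on one timeline. We give 100 µl of 10 mM AZD5069, which is 1 µmol, or roughly 20 mg/kg. Dosing two hours before a challenge suits acute inflammation, where recruitment finishes while the drug is still present. A growing tumour keeps recruiting all week.

We might worry about the antagonist losing effect with repeated dosing, but our schedule contains only one gavage. AZD5069 is reversible and is cleared over hours, so we can expect roughly a day of useful blockade at most. Slow dissociation from the receptor won't bridge the gap, because the marrow keeps supplying new neutrophils. To affect day 6, blockade would have to last until about day 5, which is implausible.

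Could the early deficit carry forward? On our assumptions it can't. Neutrophils persist for about a day, so those counted on day 6 entered long after the drug disappeared. They also don't affect growth, so tumour volumes should match. Any rebound after washout should have passed too.

We should therefore expect about the same neutrophil density in both groups on day 6, even though entry depends entirely on CXCR2. The treated group should be strongly reduced at 2–3 hours and largely or fully recovered by day 3. To test dependence across the week, we need continued dosing, for example twice daily with matched vehicle, and a trough check of drug level or receptor blockade. With that coverage, day 6 density should be far below vehicle.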